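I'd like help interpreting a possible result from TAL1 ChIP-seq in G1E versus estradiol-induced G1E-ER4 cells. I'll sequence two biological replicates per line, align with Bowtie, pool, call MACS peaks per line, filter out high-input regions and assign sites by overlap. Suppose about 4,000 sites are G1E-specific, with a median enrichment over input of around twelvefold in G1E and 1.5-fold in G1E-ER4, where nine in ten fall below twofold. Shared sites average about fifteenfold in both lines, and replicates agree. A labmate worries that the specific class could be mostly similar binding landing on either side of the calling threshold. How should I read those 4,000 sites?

Overlap-based calls can exaggerate specificity, but if that explained this class, its sites would show similar, borderline enrichment in both lines. Yours have medians of twelvefold and 1.5-fold, roughly an eightfold gap, and nine in ten are near background in G1E-ER4. Shared sites reach about fifteenfold in both lines, so a weaker G1E-ER4 immunoprecipitation is not responsible, and the replicates agree. A few sites in the remaining tenth may be borderline, but they cannot account for the class.

Read the 4,000 as predominantly real differential binding: sites that TAL1 occupies strongly in G1E and largely vacates in induced G1E-ER4 cells, where GATA1 activity is restored.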